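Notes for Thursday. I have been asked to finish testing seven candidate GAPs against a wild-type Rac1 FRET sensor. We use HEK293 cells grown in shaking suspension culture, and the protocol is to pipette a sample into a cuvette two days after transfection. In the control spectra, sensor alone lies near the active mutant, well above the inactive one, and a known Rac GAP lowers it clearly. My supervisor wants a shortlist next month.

I should keep the cuvette protocol and run the candidates. The time to distrust a GAP assay in suspension is when adherent cells have been trypsinized to get them there. That treatment can turn a highly active sensor down to baseline, as it does with TC10 in HEK293T cells, and a GAP then has no visible effect. In that case I would read the cells attached.

Our cells grow in suspension and reach the cuvette without any detachment step. The controls also show what I need, which is a wild-type signal that starts high and falls with a known GAP. Moving to monolayers would solve no problem here.

I will excite near 433 nm, subtract the spectrum of sensor-free cells, and divide emission at 527 nm by emission at 475 nm. Each candidate gets compared with sensor alone in at least three independent transfections, with the existing controls alongside. Those that reproducibly reduce the ratio make the shortlist, described as lowering Rac1 activity when overexpressed, whether directly or indirectly.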